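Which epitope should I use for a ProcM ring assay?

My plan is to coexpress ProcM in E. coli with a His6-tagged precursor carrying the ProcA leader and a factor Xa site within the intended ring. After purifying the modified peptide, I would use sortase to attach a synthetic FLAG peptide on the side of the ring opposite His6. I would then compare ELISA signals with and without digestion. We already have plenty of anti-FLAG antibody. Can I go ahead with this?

The signal in this assay comes from molecules that still have both tags connected. Factor Xa disconnects them in linear molecules, but a thioether across the cleavage site preserves the link, so the surviving signal reports ring formation.

Tag choice causes trouble when FLAG is encoded in this sort of precursor and ProcM has to process it. In that arrangement, a reporter that cyclizes well with NisBC gives no resistant product, and you would use HA in its place. You are adding FLAG after purification, when ProcM has already finished its work. The enzyme never meets the tag, so changing epitopes would gain you nothing.

Prepare a second batch without ProcM and label it in the same way. Capture each through His6, verify a good anti-FLAG signal in the undigested material, and report 100 times the digested reading divided by the mock-digested reading. Resistance above that of the enzyme-free batch indicates the ring. Go ahead with the FLAG ligation and use the antibody you have.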